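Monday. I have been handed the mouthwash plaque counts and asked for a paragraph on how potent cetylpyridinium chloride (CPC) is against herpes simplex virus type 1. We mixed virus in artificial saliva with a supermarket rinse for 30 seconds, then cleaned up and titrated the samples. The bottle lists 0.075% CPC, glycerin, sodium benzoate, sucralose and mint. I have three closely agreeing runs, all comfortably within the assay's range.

Most people would average the log reductions and credit them to CPC. But benzoate can suppress CPC, and it would have done so equally in every run. I need to test the rinse beside plain 0.075% CPC and CPC with benzoate added at the product's level, matching pH, saliva and timing. For each, I will calculate log10(control titer / treated titer). A drop with benzoate beyond replicate scatter means antagonism. The evidence is too narrow to supply a correction, so today's paragraph will describe this formulation and say that it probably understates CPC.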